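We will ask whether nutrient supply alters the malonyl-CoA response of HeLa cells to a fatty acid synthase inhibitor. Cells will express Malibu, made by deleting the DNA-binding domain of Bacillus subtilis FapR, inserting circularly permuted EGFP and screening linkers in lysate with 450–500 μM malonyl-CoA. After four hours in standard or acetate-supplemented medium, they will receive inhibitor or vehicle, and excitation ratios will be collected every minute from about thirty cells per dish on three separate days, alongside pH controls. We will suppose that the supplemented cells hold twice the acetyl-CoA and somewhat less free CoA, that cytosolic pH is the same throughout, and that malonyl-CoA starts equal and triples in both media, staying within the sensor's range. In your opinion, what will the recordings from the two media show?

The two media should give essentially the same result. Excitation ratios should start at the same baseline, rise after the inhibitor and reach the same level, while vehicle traces and pH controls stay flat. The ratio need not triple, because its change depends on the sensor's binding curve and dynamic range.

The one thing that might separate the traces is recognition of acetyl-CoA or free CoA, since both share most of malonyl-CoA's structure and a screen with malonyl-CoA alone does not select against them. They would have to occupy an appreciable fraction of the sensor at cellular concentrations. However, FapR recognizes the malonyl group's terminal carboxylate, which both lack, and it naturally senses malonyl-CoA in bacteria containing abundant acetyl-CoA. Malibu retains that ligand-binding domain, and linker changes are unlikely to alter its selectivity. Doubling acetyl-CoA and modestly lowering free CoA should therefore have a negligible effect.

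With pH and malonyl-CoA matched, the day-by-day averages should agree within experimental scatter, correctly indicating that acetate leaves the size of the response unchanged.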